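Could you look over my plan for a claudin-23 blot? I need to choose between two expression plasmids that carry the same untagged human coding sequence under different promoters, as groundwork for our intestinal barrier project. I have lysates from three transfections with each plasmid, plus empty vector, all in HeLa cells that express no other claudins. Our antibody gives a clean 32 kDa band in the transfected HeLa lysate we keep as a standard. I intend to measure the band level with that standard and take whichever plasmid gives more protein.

Quantify the 32 kDa band as you propose, after confirming that it is missing from the empty-vector lane.

Matching a band to a transfected standard becomes unreliable when the samples contain native claudin from epithelial cells. Claudins assemble with one another there, and some assemblies withstand SDS. Native claudin-23 in T84 cells can appear near 130 kDa, probably as an oligomer, so such samples call for an uncut membrane and identification by knockdown. Your samples, however, are transfected HeLa cells without other claudins, just like your standard. Its position applies directly, and the empty vector already supplies your negative control. You have no need for knockdowns.

1. Prepare all lysates with the same reduction and heating conditions, and load equal amounts of protein.
2. Include a short dilution series to confirm that the signal is in the linear range.
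3. Subtract local background from each 32 kDa band and divide by the lane's total protein signal.
4. Average the three transfections for each plasmid, and choose the one that is consistently higher.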